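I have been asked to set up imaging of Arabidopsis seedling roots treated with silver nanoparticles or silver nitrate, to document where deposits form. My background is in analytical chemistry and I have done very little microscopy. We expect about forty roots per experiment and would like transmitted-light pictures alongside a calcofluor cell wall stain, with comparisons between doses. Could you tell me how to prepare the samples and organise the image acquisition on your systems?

I would use a widefield microscope with a colour camera and DAPI filter, taking all transmitted-light pictures of each root before any calcofluor images. UV or violet excitation can reduce silver salts and create or darken deposits, so avoid using fluorescence even to find the root.

Use seedlings about five days old, kept in dim light during preparation. Rinse three times in deionised water, avoiding PBS because chloride precipitates silver. Stain with 0.01% calcofluor for five minutes, rinse, and mount in water under a No. 1.5 coverslip with tape spacers. Choose calcofluor without Evans blue, and mount one seedling per slide, just before imaging.

Take a 10× overview, then 20× or 40× pictures at the tip and fixed distances behind it. We can help set up Köhler illumination and save the lamp, exposure and white balance settings. Save TIFFs with a blank field, code the samples and interleave doses. Allow about ten minutes per root, staggering treatments to match.

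Book a short pilot first, including untreated and unstained treated roots, and repeat a brightfield picture after fluorescence to check for darkening. If faint deposits become clearer and untreated roots stay blank, you could add a final picture after the same timed UV exposure for every root, though this is unproven in roots and may show deposits made by the light. Confocal reflection helps distinguish surface from internal particles, while darkfield reveals fainter ones. Dark material is not necessarily silver, so confirm representative deposits by SEM-EDS and compare totals by ICP-MS.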